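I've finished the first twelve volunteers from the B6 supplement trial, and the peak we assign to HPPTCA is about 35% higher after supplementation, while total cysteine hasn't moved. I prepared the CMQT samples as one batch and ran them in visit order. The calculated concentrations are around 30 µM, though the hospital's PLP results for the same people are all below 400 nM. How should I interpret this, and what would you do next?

I wouldn't call this a supplement effect yet. CMQT keeps labelling HPPTCA for about five hours after acidification, probably as its ring opens, so baseline samples injected first may read low. Cysteine labels within minutes, so its stability doesn't exclude that.

The concentration is typical of this assay but needs confirming. HPPTCA contains one PLP, and routine acid extraction should release at least some, yet yours is at least 75 times the hospital's result. Consider coelution or miscalibration, since standards injected early inflate later results.

First, inject one freshly prepared plasma pool hourly and again the next day to confirm the plateau. Then prepare fresh aliquots and calibrators, hold them acidified for five hours at room temperature, and inject on the plateau, randomising visits within each volunteer. Check the standard's purity, confirm the plasma peak by LC-MS/MS, and send the hospital an HPPTCA-spiked sample to see what they recover. Until then, report it as a tentatively assigned peak.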